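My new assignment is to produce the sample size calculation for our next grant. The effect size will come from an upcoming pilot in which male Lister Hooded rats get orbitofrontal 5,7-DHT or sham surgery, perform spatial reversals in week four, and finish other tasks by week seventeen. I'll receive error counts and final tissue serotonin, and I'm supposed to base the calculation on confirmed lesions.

Orbitofrontal serotonin can read normal beyond three months despite heavy early depletion and impaired reversal. Confirming lesions at week seventeen could therefore strip useful rats from my effect estimate and distort the sample size.

Before surgery, I'll request at least five additional rats per group, lesioned and sham, matched in batch, care and training. We'll pick them randomly for orbitofrontal assay when reversals start. Weak depletion there means fixing the procedure first. If it is strong, I'll calculate power from the tested rats, including those with normal final serotonin.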